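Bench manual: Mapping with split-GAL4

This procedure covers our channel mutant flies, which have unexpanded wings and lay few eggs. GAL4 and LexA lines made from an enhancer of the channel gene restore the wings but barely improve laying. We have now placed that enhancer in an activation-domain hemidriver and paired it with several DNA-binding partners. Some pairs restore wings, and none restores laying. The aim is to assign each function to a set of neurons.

1. Count eggs from females carrying only the hemidriver, only the GAL4 or only the LexA, with normal channel genes. Match the rescue copy number and compare with driver-free females of the same background. A gene's enhancer fragment can disrupt one function unaided, so normal wings do not clear it.
2. Compare rescued mutants with these controls. If all three constructs depress laying, suspect their shared fragment. Every split pair contains it, so repeated failure cannot show that the relevant neurons were missed.
3. In that event, rebuild the intersection with both halves from unrelated loci, because exchanging only the partner keeps the confound. Confirm that the new pair is harmless and overlaps the candidate neurons marked by an endogenous channel reporter.
4. Run rescue and knockdown without any original construct. Full rescue and a reproduced defect support action in the new pair's cells.
5. Keep interfering lines for anatomy and wing experiments, where they remain informative.

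How often fragments interfere is unknown. If step 1 is clean, examine coverage, timing, dose, isoform and background.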